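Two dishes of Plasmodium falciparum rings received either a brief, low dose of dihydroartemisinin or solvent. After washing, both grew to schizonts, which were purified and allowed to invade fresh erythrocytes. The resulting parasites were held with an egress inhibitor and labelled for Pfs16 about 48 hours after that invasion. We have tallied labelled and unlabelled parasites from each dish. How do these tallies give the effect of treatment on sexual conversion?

Begin with what a counted parasite represents. Each successful invasion produces a ring that either continues asexually or develops into a gametocyte. By the time of labelling, the young gametocytes express Pfs16 and the asexual parasites have become schizonts. Blocking egress ensures that each schizont still counts once.

If N parasites are scored and a fraction f converted, the expected number labelled is L = fN. Rearranging gives:

Conversion (%) = 100 × L / (labelled + unlabelled parasites).

This reasoning assumes that labelling tracks sexual development. That assumption can fail when dihydroartemisinin-treated rings are themselves scored before reinvasion, since they may express Pfs16 without becoming gametocytes. Such measurements need confirmation by later morphology or another reporter.

Here, schizonts were purified and allowed to reinvade, so the tallies describe the generation after exposure. Pfs16 is a reasonable readout for that generation, and the ordinary formula stands.

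Calculate the percentage for each dish and divide treated by solvent. Estimate uncertainty from independent repeats, and report the ratio as the change in next-cycle conversion.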